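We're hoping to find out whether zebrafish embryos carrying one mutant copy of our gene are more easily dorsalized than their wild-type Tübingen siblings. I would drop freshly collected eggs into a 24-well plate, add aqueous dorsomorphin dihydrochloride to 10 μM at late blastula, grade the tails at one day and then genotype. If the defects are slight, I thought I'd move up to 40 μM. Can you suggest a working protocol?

How strongly this salt dorsalizes zebrafish depends on whether they are dosed inside their chorions. At 10 μM from late blastula, dechorionated wild types are moderately dorsalized. Intact ones are affected far less, although confidence in that difference is lower. With eggs plated as collected, both genotypes could look almost normal and hide the sensitivity you want to measure.

Dechorionate the whole clutch by one technique before dosing, and transfer undamaged embryos to agarose-coated wells. Thaw an aliquot of 10 mM aqueous stock from −80°C and use 25 μL per 25 mL of medium, starting at late blastula. Give identically handled controls medium containing the same amount of water.

Fix a few embryos at 85% epiboly to verify that ventral cyp26a1 is gone and that strong aldh1a2 extends ventrally. Grade the remaining tails at one day, genotype afterwards, and compare the genotypes within each treatment.

Hold off on 40 μM, which is not a proven replacement for removing the chorions. Run the comparison at 10 μM in dechorionated embryos.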